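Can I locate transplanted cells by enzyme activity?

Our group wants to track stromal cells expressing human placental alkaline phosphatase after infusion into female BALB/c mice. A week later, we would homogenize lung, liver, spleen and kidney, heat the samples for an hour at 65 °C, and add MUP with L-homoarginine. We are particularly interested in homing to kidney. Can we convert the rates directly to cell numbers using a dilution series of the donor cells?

You first need to know what kidney reads without donor cells. In male C57BL/6 mice used for AAV reporter work, kidney homogenates give high rates in this assay even after PBS alone, despite the heat and L-homoarginine. That has not been established for BALB/c females, but a similar background would turn into apparent homing when you applied your curve. I would begin with the controls used for the AAV work and check whether your mice have the problem.

1. Take kidney and liver from about three uninfused females of your strain. Assay 30 µg protein per well against a buffer blank and placental phosphatase standards. If kidney is as flat as liver and buffer, analyze it like your other tissues.

2. Give a matched group the infusion vehicle without cells, and measure their kidneys in the same run as the recipients' kidneys. This control matters most. Your donor cell dilutions contain no kidney, and the other organs cannot stand in for it.

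3. Save part of each kidney in paraformaldehyde for nitroblue tetrazolium and X-Phos staining. Process vehicle kidney and tissue known to contain the reporter at the same time.

4. Where recipient and vehicle kidneys give similarly high rates and nothing stains, treat the rate as background. Leave kidney out of the cell number comparison, say why, and present the sections. A few donor cells could still be present, so do not enter a count of zero.

5. Where recipient kidneys exceed vehicle kidneys, look for agreement from stained cells or reporter mRNA before assigning the excess to the graft. Without both kinds of evidence, a high rate leaves homing unresolved.

Use your calibration as planned for organs whose vehicle samples read low. If vehicle kidney reads high, claim homing only when recipients read higher still and the independent test finds the reporter.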